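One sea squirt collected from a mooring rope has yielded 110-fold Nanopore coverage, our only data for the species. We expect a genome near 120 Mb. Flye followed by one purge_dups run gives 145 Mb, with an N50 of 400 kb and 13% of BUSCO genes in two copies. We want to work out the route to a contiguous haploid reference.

Two divergent alleles produce two read populations, which fork the graph and break contigs. Purging acts after the breakage, whereas removing one population prevents it. Therefore, assign reads across the unpurged assembly with LAST and last-split, withhold those on flagged haplotigs, and assemble the rest afresh. Some forks survive, so iterate until purge_dups finds no haplotigs, recalibrating for locally halved depth. Filtering can also remove useful reads, so select whichever round best balances N50 and BUSCO duplication with completeness intact. Validation is sparse, so confirm that it beats your starting purge.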